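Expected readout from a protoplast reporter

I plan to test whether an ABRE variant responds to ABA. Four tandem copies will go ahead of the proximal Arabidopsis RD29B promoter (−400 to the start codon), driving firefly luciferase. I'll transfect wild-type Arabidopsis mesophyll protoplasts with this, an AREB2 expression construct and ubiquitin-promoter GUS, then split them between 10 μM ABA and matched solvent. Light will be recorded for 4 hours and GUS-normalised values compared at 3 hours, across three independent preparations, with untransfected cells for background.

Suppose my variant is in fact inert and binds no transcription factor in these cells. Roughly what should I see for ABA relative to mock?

The −400 RD29B fragment is not a neutral minimal promoter. It carries the gene's own ABREs, which lie within a couple of hundred bases of the transcription start and are the sites through which AREB/ABF factors normally activate it. Your four copies would sit upstream of a promoter that already responds to ABA.

For that to be harmless, the native elements would have to stay quiet in your assay, and your conditions favour the opposite. Wild-type mesophyll protoplasts have the receptors and SnRK2 kinases needed, 10 μM ABA is ample to trigger AREB2 phosphorylation, and you are supplying extra AREB2. Three hours is enough for luciferase to accumulate. An inert insert further upstream should do little to interrupt any of this.

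So even with a completely inert variant, you should see ABA clearly above mock, as a rough estimate by several-fold to tens of fold. The size will depend on the preparation and on how much AREB2 alone raises the mock signal. GUS normalisation corrects for transfection and untransfected cells give the background, but neither removes this induction. It should recur in all three preparations and look just like a working variant.

To test the variant itself, put the four copies ahead of a minimal promoter with no ABREs, such as the −46 CaMV 35S core. Alongside it, run the core alone, four copies of a known functional ABRE, and four copies with the ACGT core mutated, all with the same spacing. In that design, an inert variant should give an ABA-to-mock ratio near 1, matching the negative controls, while the functional ABRE is induced. If you need to keep the RD29B context, mutate its native ABREs and confirm that this backbone has lost its response before adding your variant.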